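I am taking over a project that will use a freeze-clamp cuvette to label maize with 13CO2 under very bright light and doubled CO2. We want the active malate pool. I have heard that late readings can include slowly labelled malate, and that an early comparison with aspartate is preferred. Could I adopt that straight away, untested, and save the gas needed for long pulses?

I need to check it first. The twofold or larger gap is known from maize at moderate light, and the regression is usable in young, chamber-grown C4 grasses at moderate light and ambient CO2. I am changing both conditions. Even within that range it isn't proven more accurate, and results differ between labs, with the gap sometimes small.

My pilot will clamp steady-state leaves at 0, 5, 10 and 20 s, then at 1–5 and 30–60 minutes. Unlabelled aspartate should decay in one phase to below 10–20% within two minutes. Provided it does, I'll fit unlabelled malate (%) against unlabelled aspartate (%) for 0–20 s and read the active share as 100 minus the intercept. That still assumes active malate labels as promptly as aspartate.

I'll set this beside 100 minus malate's unlabelled plateau percentage, each with a confidence interval. The plateau includes any slow malate, so it supplies my upper bound. I'm ordering enough gas for the full time course before committing to short pulses.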